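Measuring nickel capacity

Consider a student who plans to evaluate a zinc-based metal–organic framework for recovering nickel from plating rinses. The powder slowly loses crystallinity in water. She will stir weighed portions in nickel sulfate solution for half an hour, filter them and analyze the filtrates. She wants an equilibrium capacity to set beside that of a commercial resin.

A short test need not give a minimum. Unstable frameworks can capture metal and then release some, making even reproducible early values too high. This is known for ZIF-8 with copper, although findings vary among laboratories. For nickel, it is a risk to check.

Measure promptly filtered samples from ten minutes through 24 hours, watching for dissolved nickel to rise again. Continue until the concentration is steady. Subtract that concentration from the initial one, multiply by solution volume and divide by initial sorbent mass. Report this plateau uptake as the capacity.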